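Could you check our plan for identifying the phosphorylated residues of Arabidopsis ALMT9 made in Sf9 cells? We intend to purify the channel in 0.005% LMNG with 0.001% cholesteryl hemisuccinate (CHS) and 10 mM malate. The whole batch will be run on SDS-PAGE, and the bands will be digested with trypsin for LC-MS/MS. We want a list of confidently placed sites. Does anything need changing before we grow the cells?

Your purification can stay as it is. This detergent mixture causes trouble when folded ALMT9 is imaged by cryo-EM to see how it responds to malate. The succinate group of CHS occupies malate sites, and the same lipid-plugged classes appear with and without the ligand, so that experiment calls for a CHS-free preparation. All of your protein will be denatured and cut into peptides. Whatever sat in the pore has no bearing on reading its covalent modifications.

1. Lyse the cells in the cold with protease and phosphatase inhibitors. Give this step the most care, because a phosphate lost in the lysate cannot be recovered later.
2. Purify in your LMNG and CHS buffer, working quickly and keeping the inhibitors present.
3. Denature in SDS sample buffer without boiling, since membrane proteins often aggregate at high temperature. Run the gel and stain it with a Coomassie stain suitable for mass spectrometry.
4. Cut out the ALMT9 band, dice it, destain it and wash it thoroughly. The gel and washes remove detergent that would interfere with chromatography and ionization.
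5. Reduce with dithiothreitol, alkylate with iodoacetamide in the dark, and digest with trypsin overnight at 37 °C.
6. Extract and desalt the peptides. Keep a portion for direct analysis and enrich the rest for phosphopeptides on titanium dioxide or an iron affinity resin.
7. Analyze both portions. Search against ALMT9, host proteins and common contaminants, allowing phosphorylation on serine, threonine and tyrosine.
8. Filter to a 1% false discovery rate and inspect the fragment ions that place each phosphate. Report the sequence coverage, and describe the sites as those of the insect-expressed protein.

Grow the cells and go ahead with CHS in the buffer.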